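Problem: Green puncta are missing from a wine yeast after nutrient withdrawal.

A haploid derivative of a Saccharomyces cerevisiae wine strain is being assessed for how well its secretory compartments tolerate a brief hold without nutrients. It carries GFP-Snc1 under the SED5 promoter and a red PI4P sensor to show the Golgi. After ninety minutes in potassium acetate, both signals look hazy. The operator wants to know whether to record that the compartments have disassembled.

Likely cause: Both labels can disperse while the compartment persists. In acetate-starved laboratory yeast, weakly expressed Snc1 rarely forms foci, yet identically tagged Snc2 brightly labels a remodeled trans-Golgi network. Golgi PI4P also falls, which releases the sensor. Two hazy channels therefore do not establish disassembly.

Remedy:

1. Integrate one N-terminal GFP at SNC2, driven by the SED5 promoter. This is the most important change. Adding more GFP copies to Snc1 does not help.
2. Replace the sensor with an integral membrane marker, preferably Drs2 carrying three C-terminal mCherry copies. Keep Snc2 green, since its mCherry fusion is dim.
3. Inspect growing cells, looking for roughly five Drs2 puncta in each.
4. Image early and late in the hold. Count cells with foci in each channel, and then test overlap. A few enlarged foci bearing both labels point to remodeling.

Limits: The difference between the paralogs is unexplained and is documented for one background in 2% potassium acetate, up to about three hours. Compare both reporters in the wine strain before adopting either.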